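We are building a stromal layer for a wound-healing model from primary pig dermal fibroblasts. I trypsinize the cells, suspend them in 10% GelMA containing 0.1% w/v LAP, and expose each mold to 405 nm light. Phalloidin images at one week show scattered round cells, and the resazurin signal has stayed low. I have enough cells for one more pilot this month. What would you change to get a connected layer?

Find out whether the fibroblasts survive casting, because extra growth factors or a looser matrix cannot make dead cells spread. Stain a gel with live/dead dyes. Then, without GelMA, compare untreated cells with cells given LAP, light, or both. Death only with both points to photochemical injury, probably from the crosslinking radicals.

Pancreatic stellate cells suffer this at doses considered mild, and antioxidant preloading partly protects them. Its benefit for pig fibroblasts is uncertain, so leave half your cells untreated and handle the rest as follows.

1. Make 1 M N-acetylcysteine (163 mg/mL) in water, bringing it to pH 7 with sodium hydroxide.
2. Dilute it to 5 mM in medium and incubate the cells for two hours at 37 °C.
3. Wash three times with PBS so that carryover does not impede setting.
4. Harvest, suspend at one million cells/mL of precursor, and cure immediately.

Also try 0.1 mg/mL LAP, a tenth of your present concentration, with 5.5 mW/cm² for 120 seconds, and confirm adequate stiffness. Judge the pilot by survival and branching on day 7.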